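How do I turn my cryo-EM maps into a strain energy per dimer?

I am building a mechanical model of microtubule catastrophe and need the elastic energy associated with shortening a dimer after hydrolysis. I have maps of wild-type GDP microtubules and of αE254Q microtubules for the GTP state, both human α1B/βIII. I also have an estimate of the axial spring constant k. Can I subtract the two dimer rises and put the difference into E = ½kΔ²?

Best answer: The formula suits a simple spring model, but your Δ is probably half what it should be, making the energy four to five times too small. Against a GDP rise of 81.5 Å, expect about 0.8 Å of expansion from pure αE254Q and about 1.7 Å from the best cap mimic. Although Q is the gentlest substitution, its polymer grows too fast, nucleates too readily and curves, probably because the same perturbation recurs throughout the lattice.

Get your GTP-state rise from a blend in which Q is the minority.

1. Start at 20% αE254Q and 80% αE254N, using 10 µM total tubulin and 1 mM GTP.
2. Holding the total fixed, image growth from seeds with about 40 nM fluorescent EB3. Cover 5–30% Q densely, and include each pure mutant and recombinant α1B/βIII wild type.
3. Fit a saturating exponential to plus-end speed versus Q fraction. Pick the fraction that matches wild type and gives straight, uniformly labelled filaments.
4. Vary the concentration C and fit v = (8 nm/13)(kon·C − koff). You want the wild-type kon, near 4 per µM per second at 30 °C.
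5. Test things you did not optimize. For nucleation, plot the inverse time to 10% of maximum turbidity against concentration and compare the slope with wild type. Compare persistence length too, and look for mostly 13 protofilaments without glycerol.
6. Pellet the polymer and check its composition by mass spectrometry against known mixtures.
7. Reconstruct undecorated, 13-protofilament microtubules without imposing symmetry, then subtract your GDP rise.

Leave EB3 off those grids. It brings both pure Q and the blend to about 82.9 Å, concealing the difference you care about.

Finally, label Δ as derived from a mimic. There is no high-resolution native cap structure, so check how sensitive your catastrophe predictions are to it.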